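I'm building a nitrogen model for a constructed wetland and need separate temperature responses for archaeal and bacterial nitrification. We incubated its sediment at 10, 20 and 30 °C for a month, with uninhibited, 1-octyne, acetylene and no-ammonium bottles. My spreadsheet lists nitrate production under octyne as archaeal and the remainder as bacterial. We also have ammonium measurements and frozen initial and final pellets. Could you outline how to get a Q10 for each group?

Both Q10 values depend on whether octyne stopped the bacteria, so establish that first. Sediment bacteria can retain much of their activity at a standard dose, in which case your archaeal curve could largely describe them.

1. Quantify both groups' amoA in the pellets. Rising bacterial counts in octyne bottles that made nitrate indicate incomplete inhibition. Flat counts tell you little if the controls also barely grew, as may happen in the cold.

2. Where bacteria escaped, fit nitrate, ammonium and gene counts from all treatments with a Monod growth model for each group. Scale bacterial activity by one in controls, zero under acetylene and a fitted fraction under octyne. Estimate that fraction at each temperature, since you cannot assume it is constant.

3. Take each group's modeled uninhibited rate at matching cell density and ammonium. Over the range where rates rise, calculate Q10 = (r2/r1)^(10/(T2 − T1)), where r1 and r2 are the rates at temperatures T1 and T2.

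4. Withhold the archaeal Q10 if its rates are poorly constrained. Keep your spreadsheet's split only where inhibition is validated.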